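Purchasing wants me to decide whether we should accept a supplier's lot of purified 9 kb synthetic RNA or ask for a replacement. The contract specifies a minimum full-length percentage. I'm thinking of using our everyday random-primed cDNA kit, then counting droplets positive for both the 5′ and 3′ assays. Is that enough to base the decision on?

No, I could end up rejecting good material. Over that distance, random-primed cDNA can lose half or more of the intact count. I'll use one-step RT-ddPCR for the two ends and Poisson-correct for accidental double positives.

Even one-step can make sound RNA appear fragmented, and it performs differently in different labs. So I'll first try a nearly intact control with the same spacing. If it reads far below electrophoresis, I'll verify the control, adjust the method and rerun. Once they agree, I'll judge the lot against the contract.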